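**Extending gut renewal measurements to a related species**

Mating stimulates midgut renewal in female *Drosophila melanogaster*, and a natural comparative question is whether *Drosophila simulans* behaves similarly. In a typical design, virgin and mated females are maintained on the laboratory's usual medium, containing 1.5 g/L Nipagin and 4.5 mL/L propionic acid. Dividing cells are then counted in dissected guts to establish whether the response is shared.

Equal counts would seem to indicate a species difference, but they can also come from stressed controls. Medium occupied by virgins can acquire a microbial slime, whereas larvae probably keep it down in the vials of mated females. Since microbial stress can stimulate stem cells as much as mating does, a real response may disappear from the comparison. Neither a shared food batch nor a large sample prevents this.

Begin by holding *simulans* virgins at the intended density, temperature and transfer interval, and examine the medium daily for a shiny, sticky coating. If one forms, prepare medium with about 3 g/L Nipagin for both groups, keeping the solvent equal. This figure comes from practical work with *melanogaster* and is only a starting point. Confirm that *simulans* survives and lays normally on it and that surfaces remain clean. Extra Nipagin can change the microbiota, and it is unnecessary where vials are clean and virgin renewal is already low.

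During the experiment, renew all food every one or two days, or sooner if the coating returns. Score every surface at transfer, exclude slimy vials under a rule set in advance, and state how many each group lost. Count phospho-histone H3-positive cells at defined times after mating, adding lineage tracing for cumulative replacement if suitable tools are available. Estimate the mated/virgin ratio with the vial as the replicate.

Read the absolute counts before the ratio. Virgins should have few mitoses, although the normal level must be established for this species. If the groups are similar, run both under the original and the slime-suppressing regimes. A fall in virgin counts that uncovers a difference points to husbandry. If both remain low, verify mating and sampling time, and include responsive *melanogaster* as a positive control. An absent response is credible only when controls are clean and the confidence interval rules out a meaningful increase.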